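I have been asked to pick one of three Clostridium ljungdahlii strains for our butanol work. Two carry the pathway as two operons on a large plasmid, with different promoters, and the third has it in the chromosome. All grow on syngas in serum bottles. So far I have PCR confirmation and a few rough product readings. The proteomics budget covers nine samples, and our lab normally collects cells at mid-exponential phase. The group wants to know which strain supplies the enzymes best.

Nine samples means one harvest in triplicate, so timing is my biggest decision. Our usual harvest would be reproducible, but strains that match early can separate by stationary phase. Plasmid expression can fade even under antibiotic selection, and I could miss a gap of around twofold. I am tempted to avoid late changes as a confound, yet they may be what distinguishes the best producer. I will harvest in early stationary phase.

First I need a pilot following optical density, pH and products for each strain in these bottles, since a plateau density borrowed from a fermenter would mislead me. I will collect each strain as its own curve levels off, before density falls, and replenish gas so that starvation does not set the timing. I will also match the pH regime and, where resistance markers allow, antibiotic exposure.

From each culture I will take 15–50 mL, more for thinner cultures, chill it, and spin at 4,000 × g for 10 minutes at 4 °C. Pellets go to −80 °C and supernatants to product analysis.

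I will quantify each enzyme against peptide standards in nanograms per microgram of soluble protein, then sum by operon and overall, because a good total can conceal a weak operon. A native carbon-fixation enzyme will be my benchmark, though it may change too.

One harvest cannot tell me whether low expression faded or was always low. If more money appears, I will add early exponential samples and divide late abundance by early abundance. A ratio clearly below one means fading.

The evidence linking late abundance to titer is thin and correlative, and ranking two plasmids in bottles this way is an extrapolation. I will therefore check against final titers and let them settle disagreements. Weak expressers get tested for plasmid loss or deletions. If we later integrate a winning plasmid's pathway, I will repeat the comparison.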